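Can DNA tell you what a microbe does? In stool from people with short bowel syndrome, several genes associated with converting bile acids show up even though hardly any converted product does. Other bacteria probably contribute similar genes. A signature learned from a few well-studied organisms may have additional owners in an unfamiliar community.

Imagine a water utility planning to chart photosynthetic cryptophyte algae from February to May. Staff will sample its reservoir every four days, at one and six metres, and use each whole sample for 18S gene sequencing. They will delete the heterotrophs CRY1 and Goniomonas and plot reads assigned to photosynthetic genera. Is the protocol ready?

Here genus names replace the bile acid genes, and photosynthesis is the ability being assumed. The additional owners appear to be cryptophytes without chloroplasts, classified beside their pigmented relatives. Evidence is still sparse, but such cells can be abundant before the bloom, so even after both deletions the chart could show too many algae, too soon.

The protocol needs intact cells. Staff should fix part of every sample, collect it on a 0.8 µm filter within a day, and freeze it. After applying a fluorescent cryptophyte probe and a DNA stain, they should find the fraction of all eukaryotes showing both probe signal and chloroplast fluorescence. That fraction, multiplied by eukaryotes per millilitre, is the number to chart at each depth.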